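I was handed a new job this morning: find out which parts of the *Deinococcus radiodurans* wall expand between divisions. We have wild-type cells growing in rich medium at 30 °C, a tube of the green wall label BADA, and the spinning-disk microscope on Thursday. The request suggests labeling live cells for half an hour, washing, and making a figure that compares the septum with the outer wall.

What will I actually see? My instinct says bright septa, since they are double-layered and under construction. But in this organism, that pulse labels the periphery and leaves growing septa essentially dark. Comparing brightness would mislead me, and I could mistake two sisters for one cell.

So I need Nile Red too. I'll give 30 µM BADA for 30 minutes, with 15 µM Nile Red during the last 15, then wash and image. The evidence for dark septa is limited, so I'll check each channel separately.

That contrast is my measuring tool, provided BADA stays put and the cells double normally. I'll image another aliquot after one measured doubling, probably around 130 minutes, choosing 40–50 newly separated, symmetric pairs without fresh ingrowth each time, across independent cultures.

Using fitted ellipses, I'll first measure one cell's green arc and red-only septum. Later I'll measure green and red-only stretches around the daughter pair's exterior, skipping its new septum. Mann–Whitney tests will tell me which lengths rose: green for peripheral growth, red-only for septum-derived growth.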